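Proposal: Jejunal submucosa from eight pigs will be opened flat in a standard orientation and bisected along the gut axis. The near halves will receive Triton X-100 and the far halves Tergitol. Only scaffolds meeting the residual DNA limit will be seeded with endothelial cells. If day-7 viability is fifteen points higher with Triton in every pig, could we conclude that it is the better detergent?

Review: Most readers would ask about incomplete decellularization, which your DNA criterion covers. My concern is that the source of the sample changes along with the treatment. A result then leans toward the properties of whatever each group contains most of. This is probably why pooled lung-function references flatten the decline of old age: the ancestry mix shifts as age rises.

Here the shifting ingredient is tissue region. Pig jejunal submucosa has smooth and wrinkled zones running alongside each other, and smooth tissue supports around 40 points more viability, despite similar collagen and histology. Triton on smooth tissue could beat Tergitol on wrinkled tissue in all eight pigs while being worse on both. Your result could not rank them, even provisionally.

Please photograph and separate the zones, then randomise pieces of each zone from every pig to both detergents. Report the day-7 difference within each zone, with confidence intervals based on animals.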